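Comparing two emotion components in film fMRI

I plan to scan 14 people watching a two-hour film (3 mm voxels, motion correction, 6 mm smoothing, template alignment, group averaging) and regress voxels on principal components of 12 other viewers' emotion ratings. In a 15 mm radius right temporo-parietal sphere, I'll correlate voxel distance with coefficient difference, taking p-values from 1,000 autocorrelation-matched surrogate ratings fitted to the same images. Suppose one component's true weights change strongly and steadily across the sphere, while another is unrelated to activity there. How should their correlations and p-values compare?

A steady gradient makes distant voxels differ more in their coefficients than nearby ones. The correlation will not approach one, because pairs separated perpendicular to the gradient have similar weights. For a clean linear gradient in a sphere, it is roughly 0.5.

Smoothing, interpolation and group averaging also make neighbours alike, so even an unrelated component should give a positive correlation. This would mislead if the comparison were with zero or with shuffled voxels. Here, however, the surrogates are fitted to the same processed images and share the ratings' autocorrelation, so their maps inherit the same spatial noise. Nor should a 6 mm kernel erase a steady trend across 30 mm.

One thing cancels less neatly. Surrogates can correlate by chance with the active component and pick up a faint copy of its gradient. Because the statistic ignores amplitude, this raises the null distribution. To hide the real gradient, those copies would have to be nearly as clean as the real map. Over two hours, chance correlations should be roughly 0.1 or so, leaving the copies much more degraded by noise and other film-driven activity. Some loss of power is plausible, but masking of a strong gradient is unlikely.

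The graded component should therefore give the larger correlation and a small p-value, potentially reaching the floor of about 0.001. The unrelated component should give a smaller, probably positive correlation typical of its surrogates, with a p-value that is approximately uniformly distributed and falls below 0.05 only about one time in twenty.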